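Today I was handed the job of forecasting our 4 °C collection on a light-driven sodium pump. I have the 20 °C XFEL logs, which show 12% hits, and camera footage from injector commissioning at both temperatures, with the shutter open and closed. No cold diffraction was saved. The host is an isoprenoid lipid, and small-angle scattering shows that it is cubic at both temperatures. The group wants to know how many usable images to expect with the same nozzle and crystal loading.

A hit arises when a crystal lies in the lipid that a pulse crosses, so the rate depends on the stream's actual thickness. I cannot simply reuse 12%. Cold cubic phase may be stiff enough to emerge broader and collect in blobs instead of being cut off by the pulses, perhaps doubling the hits.

I therefore need the shutter-open footage, because the closed-shutter clips will understate the change. I will average several dozen widths per temperature at the beam position and call the cold-to-warm ratio r.

My warm occupancy is λ = −ln(1 − 0.12), or about 0.13 crystals per shot. The cold hit fraction should be near 1 − exp(−rλ), and the single-crystal yield near rλ exp(−rλ). Supposing r is 2, I get 23% hits, with single crystals on 20% of all frames against 11% when warm. Overlaps would lower the share of hits indexed, yet we would gain usable images.

The model is crude and barely tested, so I will request a few minutes of cold diffraction before promising a number.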